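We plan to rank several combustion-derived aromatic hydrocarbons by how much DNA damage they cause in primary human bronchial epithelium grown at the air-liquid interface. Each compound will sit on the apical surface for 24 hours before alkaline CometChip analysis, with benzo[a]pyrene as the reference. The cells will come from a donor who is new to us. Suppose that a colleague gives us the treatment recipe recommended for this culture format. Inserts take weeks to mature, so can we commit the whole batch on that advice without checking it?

Adopt the recommended recipe, 0.25 mM hydroxyurea (HU) with 2.5 µM cytarabine (AraC), but confirm it briefly for your donor. The reasons follow from how the signal forms.

A comet tail reports strand breaks, and a bulky adduct is not a break. Excision repair cuts the strand to remove the adduct, but soon closes the gap. Benzo[a]pyrene alone therefore looks negative in these cultures, even at 1.14 µg/cm². HU and AraC hold the gaps open, so you need them.

Each reading then combines baseline damage, damage from the inhibitors and damage from the compound. You want the last part, so calculate:

Net damage = treated % tail DNA − vehicle % tail DNA at the same inhibitor dose.

Subtraction cannot rescue badly damaged controls, so the inhibitors' share must also stay small. In air-liquid interface bronchial cultures, the monolayer recipe of 1 mM HU with 10 µM AraC raises damage in vehicle controls. A quarter of each leaves controls near 20% tail DNA and still reveals benzo[a]pyrene from about 0.57 µg/cm². Whether that balance holds unchanged across donors and compounds is unproven, which leads to these steps:

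1. Set aside inserts for no inhibitors, the quarter-strength pair, and a level on either side of it.
2. Keep the inhibitors in the basal medium for all 24 hours.
3. At each level, apply vehicle or 0.57 µg/cm² benzo[a]pyrene. For a 0.33 cm² insert, that is about 0.19 µg in 25 µL of buffered saline with 0.5% DMSO.
4. Measure tail DNA and cytotoxicity, and calculate net damage at each level.
5. Accept a level that reveals damage without adding cytotoxicity or driving vehicle controls above 20–30% tail DNA.

Run this small titration first. Then commit the batch at 0.25 mM and 2.5 µM if that pair passes, or at the neighboring level that does.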